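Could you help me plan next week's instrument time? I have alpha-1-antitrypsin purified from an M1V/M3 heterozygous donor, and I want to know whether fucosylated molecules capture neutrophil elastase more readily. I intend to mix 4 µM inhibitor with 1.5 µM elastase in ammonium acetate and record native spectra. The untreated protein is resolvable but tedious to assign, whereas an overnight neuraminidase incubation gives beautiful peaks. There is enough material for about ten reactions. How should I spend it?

Spend six reactions on three independent pairs of untreated and desialylated aliquots, all at your planned dose. The untreated ones answer your question. Neuraminidase leaves core fucose attached but eliminates its benefit in M1V, probably because that fucose acts by positioning the sialylated arms. Your prettiest spectra alone would suggest that fucose does nothing.

Confirm that digestion is complete, because a leftover sialic acid (291 Da) mimics two fucoses (292 Da). Pair peaks 146 Da apart within each variant. Keep M3, which is 14 Da lighter, out of the M1V sums, since it lacks the fucose effect even when sialylated.

For each glycoform, divide complex intensity by free inhibitor intensity to get R. Then take F = R(monofucosylated)/R(non-fucosylated). Expect F above one for untreated M1V, which needs separate references, and near one after digestion. Share a reference if F and its uncertainty fit your tolerance around one. If digested M1V stays high, look for residual sialylation or overlapping adducts.

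Save the remaining protein for linkage analysis and glycoproteomics, and report these values as intensity ratios, not binding constants.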